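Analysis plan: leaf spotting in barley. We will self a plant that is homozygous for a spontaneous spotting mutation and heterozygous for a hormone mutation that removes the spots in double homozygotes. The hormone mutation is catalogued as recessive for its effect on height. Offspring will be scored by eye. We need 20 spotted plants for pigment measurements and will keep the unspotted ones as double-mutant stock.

Before sizing the family, we will grow and genotype a small one beside matched spotting-mutant controls, which must develop spots. A normally recessive mutation can suppress lesions with one copy, so the catalogue entry does not settle this. If heterozygotes stay clean, we will expect one quarter spotted and grow about 120 plants. If only suppressor homozygotes stay clean, we will expect three quarters and grow about 35. For partial suppression, we will weight the spotting frequencies with zero, one and two copies by 1:2:1. Only PCR-confirmed double homozygotes will become stock.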